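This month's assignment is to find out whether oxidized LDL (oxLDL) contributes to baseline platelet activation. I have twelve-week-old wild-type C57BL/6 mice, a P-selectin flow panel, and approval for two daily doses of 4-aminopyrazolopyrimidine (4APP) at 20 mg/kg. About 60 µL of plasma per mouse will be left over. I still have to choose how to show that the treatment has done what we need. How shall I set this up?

The intervention sits one step away from the thing I care about: it restricts a precursor and doesn't control what happens to it afterwards. In any such arrangement, heavier conversion of what remains can keep the product level up.

My precursor is LDL, and the mice will go on oxidizing it. What little evidence exists says that this regimen halves LDL while almost doubling oxidation per unit, though it doesn't say why. A cholesterol kit would thus understate the remaining oxLDL about twofold, and I could mistake unchanged platelets for proof that oxLDL doesn't matter.

I'll therefore define depletion as lower oxLDL per mL of plasma, with cholesterol serving just to confirm dosing. The spare plasma gets EDTA and antioxidants at once. Dot blots suit my small samples: equal volumes, probed with E06 for oxidized phospholipids and with anti-apoB, alongside native and oxidized LDL. Replicate precision and scatter among vehicle mice will set the cutoff. E06/apoB goes in its own column, since it can climb while the total is flat.

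I'll pool the leftovers, isolate LDL by gel filtration, and measure 8-isoprostane at equal protein, multiplying by relative LDL concentration for a second estimate. If both put oxLDL near vehicle, as I expect, I'll need to curb oxidation too. I'll request mice without the oxidase Nox2 and compare 4APP with vehicle inside each genotype, because the knockout may itself affect platelets.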